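Stray peaks appear in the NMR spectrum of a trimmed RNA, telling you it has misfolded. Trim further, and the native pattern can return. Probably the first cut stranded half a helix, which paired where it shouldn't.

Now take a receptor fragment displayed on yeast. Keep a short hydrophobic stretch beside its folded domain, and little may reach the surface, probably because it aggregates. Remove the stretch and display improves. Both molecules are held back by something they still carry.

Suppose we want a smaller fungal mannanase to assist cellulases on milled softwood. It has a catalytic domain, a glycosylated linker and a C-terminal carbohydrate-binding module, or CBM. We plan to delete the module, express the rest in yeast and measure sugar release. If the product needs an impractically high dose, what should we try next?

Notice that we have again stopped at an intermediate length, where a loose end can mask a competent core. Our stranded strand, our hydrophobic stretch, would be the linker. We might abandon a useful catalytic domain, believing the CBM indispensable.

In a xylanase, a leftover glycosylated linker can give worse biomass hydrolysis than the bare domain does. The reason is unsettled and laboratories disagree, so for a mannanase this is only a suspicion.

To settle it, remove the linker too. Stop a few residues beyond the last catalytic helix, since shaving closer may cost stability, and check melting temperatures. Titrate all three forms on softwood across a hundredfold molar range. If the bare domain reaches the same yield with less enzyme than the linker-bearing truncation, carry it forward.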